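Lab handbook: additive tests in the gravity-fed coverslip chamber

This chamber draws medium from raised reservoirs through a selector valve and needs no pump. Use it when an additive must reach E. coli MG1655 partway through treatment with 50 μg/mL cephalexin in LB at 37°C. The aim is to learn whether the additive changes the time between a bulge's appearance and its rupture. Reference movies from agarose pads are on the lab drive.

1. Run an additive-free control in this chamber, matching flow rate, cephalexin and valve switch. Perfusion itself lengthens average bulge lifetime in these cells relative to pads, and no flow rate is established as gentle enough to avoid that.
2. Try logging detachment separately, reporting the detached fraction with each condition's lifetimes. Bulges that come loose and persist without growing are the likely cause of the increase.
3. Subtract the chamber control's mean lifetime from the additive's. Using the pad movies would count any chamber effect as protection, so quote this difference as the result.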